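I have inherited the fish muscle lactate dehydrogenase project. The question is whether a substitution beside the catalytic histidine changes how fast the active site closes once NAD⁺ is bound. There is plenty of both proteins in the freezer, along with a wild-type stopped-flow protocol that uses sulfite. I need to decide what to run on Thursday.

Sulfite alone won't settle this. If the substitution slows a first-order step after sulfite binds, no concentration will overcome it, and I would mistake that plateau for closure. I'll also trap with oxalate, which forms no adduct, and follow protein fluorescence in both enzymes, varying NAD⁺ and each ligand. I must check that the signal reports closure and that both ligands bind afterward. If so, closure constants cannot depend on my choice, and a slowdown with just one points to its chemistry. I'll estimate closure by globally fitting the faster trap's curves.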